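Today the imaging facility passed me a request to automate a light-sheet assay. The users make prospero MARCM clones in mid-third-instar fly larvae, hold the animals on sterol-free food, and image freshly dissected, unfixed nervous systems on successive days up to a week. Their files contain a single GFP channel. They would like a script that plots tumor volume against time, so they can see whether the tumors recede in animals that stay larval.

Normally I would threshold GFP and sum the voxels, but here that could draw a regression curve without any cell disappearing. Over a week, many of these neuroblasts enter a quiescent-like state and stop showing GFP, although Miranda staining still reveals them. No threshold will recover an unlabelled cell.

I need to request fixed whole cords from early and final days, stained for Miranda, GFP and DNA, plus uninduced controls of equal age and diet. My script will find connected three-dimensional groups of excess Miranda-positive cells, accepting nuclear staining, and discard the lone neuroblasts at normal positions. It will measure volume and cell number before reading GFP. Then it will divide green members by total members for each day. I cannot borrow that fraction from another experiment to repair the existing files.

Steady counts with a falling fraction would mean label loss. Falling counts would call for death and differentiation assays. Grouping by contact is unproven as a guide to lineage, so I will test it on young, fully green clones and the uninduced cords.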